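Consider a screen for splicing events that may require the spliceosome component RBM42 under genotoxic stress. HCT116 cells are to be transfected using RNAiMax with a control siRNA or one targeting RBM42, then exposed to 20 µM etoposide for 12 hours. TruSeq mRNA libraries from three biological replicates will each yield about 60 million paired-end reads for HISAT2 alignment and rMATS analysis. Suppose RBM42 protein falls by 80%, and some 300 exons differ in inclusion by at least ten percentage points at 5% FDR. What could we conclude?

Let's first check whether the experiment has time to show a change. Knockdown usually takes two to three days and persists beyond a further 12 hours, so we are fine if etoposide goes on once the protein has fallen. The drug is in large excess over topoisomerase II and triggers damage signalling within an hour. With typical mRNA half-lives of roughly 4 to 10 hours, about 55 to 90% of a message turns over during treatment. Stable transcripts and those whose transcription shuts down will lag, mostly costing us stress-induced hits.

Could we run short of reads? Sixty million should give well-expressed exons roughly 100 or more junction reads per sample. That means counting error of at most about five points per library, or four on the difference between groups. Ten-point shifts are near the limit at that coverage and clear at several hundred reads. We will miss some events, as we will where the remaining 20% of RBM42 suffices, but the hits stand. Nominally, about 15 of the 300 would be false.

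The larger uncertainty is attribution. One siRNA can have off-target effects, and depletion could shift splicing indirectly through cell-cycle arrest or apoptosis. That could explain some hits, which is acceptable in a screen.

We can conclude that we have about 300 candidate exons whose inclusion depends, directly or indirectly, on RBM42 in etoposide-treated HCT116 cells. A second siRNA or rescue, with RT-PCR, would confirm them. Claiming that the dependence is specific to stress would also require vehicle-treated arms.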